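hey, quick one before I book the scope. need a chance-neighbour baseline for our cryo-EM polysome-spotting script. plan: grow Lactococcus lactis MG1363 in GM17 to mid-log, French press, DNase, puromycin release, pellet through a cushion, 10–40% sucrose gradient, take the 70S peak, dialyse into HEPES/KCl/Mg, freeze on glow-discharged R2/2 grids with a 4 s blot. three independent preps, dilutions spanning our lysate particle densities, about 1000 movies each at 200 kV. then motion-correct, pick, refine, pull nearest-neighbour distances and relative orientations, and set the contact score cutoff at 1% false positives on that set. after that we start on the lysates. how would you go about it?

For this baseline to work, purified ribosomes must meet the way unrelated ribosomes do in lysate. Surviving polysomes would spoil that, but puromycin followed by a 70S cut should remove most. Lactococcus also forms 100S dimers through its hibernation factor. Mid-log harvesting and the gradient reduce these, although any 70S carrying the factor could pair again after dialysis. Even a few percent of real pairs could dominate the tail that sets a 1% cutoff.

Then comes the grid. During blotting, ribosomes have time to hit the air-water interface many times. In clean buffer they can stick there, crowd into a layer and adopt preferred orientations, making unrelated neighbours look close and aligned. In lysate, abundant soluble proteins compete for that surface, so ribosomes may stay more dispersed in depth and orientation.

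Your dilutions match particles per image area, but they don't match those distributions. Ribosomes in one layer cannot overlap, whereas those at different depths can appear to touch in projection. Since your score uses both distance and orientation, the cutoff could be wrong in either direction, and all three preps would share the bias. Imaging at 200 kV and collecting 1000 movies should be ample for particles this large.

I would make two changes. First, collect a pilot lysate dataset before booking the full series, and set the cutoff there by shuffling orientations among particles within each micrograph. That preserves the lysate's spacing and orientation bias, though it tests only whether neighbours are unusually aligned, and abundant polysomes may make it conservative. Second, use a smaller purified set as a check on the script, inspecting its top-scoring pairs for the repeated 30S-to-30S geometry of dimers before counting them as chance. I am fairly confident that a purified-only cutoff risks miscounting polysomes, but unsure of the size or direction of the error.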